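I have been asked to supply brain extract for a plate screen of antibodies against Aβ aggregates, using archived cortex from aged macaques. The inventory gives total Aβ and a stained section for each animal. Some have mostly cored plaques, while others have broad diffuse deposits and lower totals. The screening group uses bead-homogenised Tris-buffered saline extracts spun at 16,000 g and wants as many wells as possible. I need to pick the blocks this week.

My first thought is to sort by total Aβ, but how much of that will reach the wells? Dense cores should mostly pellet. Diffuse deposits probably fragment under the beads and stay suspended at this force. An animal with less Aβ and fewer small oligomers could therefore fill more plates. If the group switched to 100,000 g, I would expect to lose those fragments, and the order might flip. I need to read the sections with the spin in mind.

I am borrowing this reasoning from thin mouse evidence, so I will try equal pieces of both kinds. I will split each supernatant, spin half at 100,000 g and titrate both halves. From the concentrations after each spin, 1 − C100/C16 gives me the sedimentable share. I will choose blocks by 16,000 g supernatant volume multiplied by the dilution factor that reaches the target signal.

If much of it sediments, I will mix while dispensing and skip any further clearing. I must also recheck the choice with the group's antibodies, since they may recognise this material differently.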